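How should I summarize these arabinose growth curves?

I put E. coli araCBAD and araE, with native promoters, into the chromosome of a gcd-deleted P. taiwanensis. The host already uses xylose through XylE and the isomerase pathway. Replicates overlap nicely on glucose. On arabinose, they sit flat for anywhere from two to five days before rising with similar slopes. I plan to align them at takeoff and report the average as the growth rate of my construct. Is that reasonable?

A growth curve describes whichever cells come to dominate the culture, and after a long, uneven delay those may be mutants. Aligning your curves would hide the best clue that the original construct grows poorly.

Report each lag separately from its exponential slope of ln(OD) against time. Then purify colonies from independent late cultures and regrow them on arabinose. Sequence the cassette in those that now start quickly. Different stops or frameshifts in the same gene suggest that it was holding them back.

I would suspect araE. In this xylose-utilizing background, it can impair growth despite single-copy integration and native regulation, whereas araCBAD is sufficient for good growth. Before adding uptake capacity or increasing expression, remove araE and its promoter from your unevolved stock. If that strain reproduces both the lag and the rate of the quick isolates, you have an explanation and a defined genotype whose rate you can report.

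Findings elsewhere are mixed, so run the versions with and without araE side by side in your own medium.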